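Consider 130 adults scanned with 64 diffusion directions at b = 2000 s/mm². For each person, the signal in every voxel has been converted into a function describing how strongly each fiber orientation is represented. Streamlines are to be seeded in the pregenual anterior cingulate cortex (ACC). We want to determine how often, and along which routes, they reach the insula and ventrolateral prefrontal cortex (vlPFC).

A voxel's signal mixes all the fibers within it, and a probabilistic tracker favors directions with large amplitude F(v,d), where v is the voxel and d the direction. Fibers leaving the ACC laterally share voxels with the much larger cingulum, forceps minor and anterior thalamic radiation. Each step offers another chance of diversion, so a real pathway can vanish.

We therefore need information beyond amplitude, and consistency across people supplies it. Let SD(v,d) be the across-participant standard deviation, and define

**F′(v,d) = F(v,d) / SD(v,d).**

For a lateral direction L and an anterior–posterior direction A in one voxel, it follows that

F′(L) / F′(A) = [F(L) / F(A)] × [SD(A) / SD(L)].

The lateral direction gains whenever its amplitude varies less between people. Consistency does not prove existence, so independent anatomy is required, which macaque tracing provides here.

Track unmodified data first, and proceed only if lateral routes are scarce and the intervening orientations are mainly anterior–posterior. The correction belongs where the competition occurs. In the template's coronal slice through the anterior tip of the cingulate sulcus, join the top of the orbitofrontal cortex horizontally to the cingulate surface. Raise a square on that line, extend it equally forward and backward to form a cube, and retain well-aligned white matter.

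Since SD must compare like with like, align voxels and orientations, then sample a few hundred common directions. Compute SD and divide within the region in each native space. Division can inflate values and alter scale, so flooring tiny deviations and restoring voxel totals are reasonable, though untested. For MRtrix, refit spherical harmonics.

Rerun anatomically constrained tracking with the same settings. Take densities from probabilistic tracking, but inspect paths deterministically, since probabilistic streamlines often terminate beside the narrow extreme capsule.

Expect a medial–lateral probability shift, tracer-like routes and gains mainly in the insula and vlPFC. Equal gains everywhere suggest flattening. Human ground truth is lacking and multi-tissue deconvolution is untested, so compare floors and cohort halves, and present results with and without division.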